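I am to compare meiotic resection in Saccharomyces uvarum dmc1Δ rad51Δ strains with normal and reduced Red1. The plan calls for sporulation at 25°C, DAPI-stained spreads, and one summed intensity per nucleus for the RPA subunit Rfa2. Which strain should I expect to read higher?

One number per nucleus means I'm assigning everything inside a boundary to a single source. Anything else in there will pad the estimate. Mouse telomeres look too long on gels for that reason, since the fragments also carry adjacent DNA.

My padding could be RPA clumps. In S. cerevisiae they occupy DAPI-poor regions and become commoner with less Red1. I'd guess the reduced strain will read higher, though I can't assume this species behaves alike, and I could mistake clumps for longer tracts.

Total Rfa2 won't safely measure resection, because those clumps form even in rad50S cells, whose breaks stay unresected. I'll stain rad50S versions of both strains, score clumps in at least 100 nuclei each, and measure chromosomal foci and tracks separately. For tract length, I'll run a hotspot Southern blot.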